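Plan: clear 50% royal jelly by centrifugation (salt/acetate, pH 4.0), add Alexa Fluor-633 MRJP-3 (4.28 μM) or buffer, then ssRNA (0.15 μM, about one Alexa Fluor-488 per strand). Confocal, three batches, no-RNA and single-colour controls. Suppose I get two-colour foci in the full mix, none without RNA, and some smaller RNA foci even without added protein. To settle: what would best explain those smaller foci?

The obvious reading is that the royal jelly's own MRJP-3 is gathering the RNA. It is one of the major proteins in the jelly, and much of it stays soluble after centrifugation. The buffer-only sample therefore lacks labelled MRJP-3 but still contains plenty of the native protein, whose complexes with RNA would appear only in the 488 channel.

That reading could be undone if the RNA or its dye clumped unaided, or if the spots were just fluorescent debris. Self-aggregation is unlikely for 0.15 μM RNA in a simple salt/acetate buffer, where the strands remain negatively charged at pH 4.0. Alexa Fluor-488 is very water soluble, and roughly one dye per strand gives it little chance to drive clustering. Autofluorescent debris would also appear in the no-RNA samples, which have no foci. Bleed-through from the protein label cannot explain spots in a sample that never received it.

The full mix also fits the first reading, since MRJP-3 enters foci when RNA is present and stays dispersed when it is absent. Supplying more protein could reasonably enlarge those assemblies, although size alone does not identify their contents or exclude a contribution from other jelly proteins.

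The best explanation remains that the smaller foci are labelled RNA assembled with unlabelled, endogenous royal jelly protein, most probably MRJP-3.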